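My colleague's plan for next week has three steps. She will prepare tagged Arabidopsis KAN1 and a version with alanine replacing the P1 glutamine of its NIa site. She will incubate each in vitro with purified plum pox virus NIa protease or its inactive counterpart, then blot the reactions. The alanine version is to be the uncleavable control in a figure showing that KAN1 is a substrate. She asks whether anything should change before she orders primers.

The detail that matters is the pairing of KAN1 with plum pox protease in vitro. For that substrate, enzyme and setting, replacing the P1 glutamine with alanine is known to block cleavage, so her control is the right one.

I check the pairing because the same substitution does not protect every NIa substrate. Arabidopsis EML2 carrying it is still cut in Nicotiana benthamiana leaves, giving fragments of about wild-type size. For a mutant that behaves that way, the first thing to try is alanine at both P2 and P1, followed by another cleavage test. KAN1 in her reaction tubes gives no reason to alter a second residue.

Her planned lanes already supply what the figure needs. Wild type with active enzyme should show clear fragments, the mutant beside it should show none, and the inactive enzyme will reveal any background bands in the preparations. She should show the fragment region of the blot as well as the full-length band. I approve the plan, and she can order primers for the single substitution.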